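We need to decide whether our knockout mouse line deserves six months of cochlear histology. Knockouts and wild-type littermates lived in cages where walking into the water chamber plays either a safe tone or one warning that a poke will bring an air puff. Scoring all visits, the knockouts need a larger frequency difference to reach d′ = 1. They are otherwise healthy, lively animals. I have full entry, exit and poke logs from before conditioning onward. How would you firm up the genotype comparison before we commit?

Check whether the knockouts simply dash through the chamber more often. Visits made with no intention of drinking count as withholding, which raises false alarms and depresses d′. A livelier line can thus appear to hear worse.

Plot preconditioning visit durations by genotype, with and without pokes. If a distinct brief, pokeless peak appears, settle on a cutoff that covers it while catching hardly any pokes. Then remove visits below it for both tones, whatever the mouse did, keeping longer pokeless ones.

Recompute each mouse's rates at each difference as (pokeless visits + 0.5)/(visits + 1), using the same days for both tones. Convert them to standard normal quantiles, subtract safe from warning to get d′, and locate the crossing at 1.

Present the genotype gap filtered and unfiltered, and at nearby cutoffs. Some fast exits are real escapes from the warning, so tabulate removals by tone and genotype, and distrust filtering that makes withholding to the warning collapse. A gap that survives supports following up. If it vanishes, get an independent hearing measure before committing to histology.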